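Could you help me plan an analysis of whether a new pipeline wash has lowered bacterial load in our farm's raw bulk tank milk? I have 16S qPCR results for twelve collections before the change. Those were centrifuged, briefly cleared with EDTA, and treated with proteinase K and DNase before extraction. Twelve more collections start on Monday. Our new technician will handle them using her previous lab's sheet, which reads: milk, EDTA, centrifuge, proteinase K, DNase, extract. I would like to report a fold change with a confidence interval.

Settle the preparation before Monday, because the two procedures will give different answers for identical milk. Your baseline spins packed casein into a clot, whereas her earlier EDTA prevents clotting. With host depletion, her order can lower Ct by about 1.6–2 cycles. That three- to fourfold gain could hide a successful wash.

1. Split each new collection. Process one portion exactly as at baseline, and use only these portions for the before-and-after comparison.
2. For the other portion, combine 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE, then centrifuge at 13,000 × g for 20 minutes at 4 °C. Keep later steps identical. These start a more sensitive series for future monitoring.
3. Include extraction blanks and template dilutions to reveal background and inhibition.
4. Calculate the after-to-before ratio as (1 + E)^ΔCt, where E is amplification efficiency and ΔCt is mean baseline Ct minus mean new Ct. Transform the confidence limits likewise.

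Do not simply subtract two cycles from the old results. The offset rests on limited evidence, and your split portions will show its local size.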